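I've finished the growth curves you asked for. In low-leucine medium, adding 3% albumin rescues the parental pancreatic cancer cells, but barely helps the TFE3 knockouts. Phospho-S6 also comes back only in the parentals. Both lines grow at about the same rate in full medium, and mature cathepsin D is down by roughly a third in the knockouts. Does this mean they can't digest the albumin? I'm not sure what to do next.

Poor digestion is my best bet, but these data would look the same if the knockouts took up less albumin. The growth and phospho-S6 results suggest they aren't getting leucine from it, while a one-third drop in mature cathepsin D may not be enough to explain why. Losing both TFE3 and TFEB can reduce fluid uptake in fibroblasts, though the evidence is mixed and may not apply to your single knockout, so check directly.

I'd measure uptake and digestion side by side in low-leucine medium. For uptake, give both lines 1 mg/mL fixable 70 kDa TMR-dextran for 30 minutes, wash in cold PBS, fix and quantify signal per cell. Pretreat control wells with 50 µM EIPA to block macropinocytosis. For digestion, pulse with 20 µg/mL DQ-BSA plus Alexa 647-BSA for an hour, then image after one and four hours of chase, with 100 nM bafilomycin as a control. The ratio matters, because DQ-BSA alone will be dim with either defect.

Normal uptake with a low ratio points to digestion or delivery. If albumin reaches LAMP1-positive compartments, check acidity with LysoTracker and cathepsin B activity with Magic Red. If it doesn't, look at trafficking. Low uptake with a normal ratio points to macropinocytosis. In that case, try adjusting albumin concentrations until both lines take up the same amount, then compare phospho-S6 again. If uptake and digestion are both normal, consider lysosomal leucine export or mTORC1 activation, particularly as RagD is a TFE3 target. Adding free leucine to starved cells for 20 minutes will help: if phospho-S6 recovers, sensing works and export becomes the better suspect.

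Meanwhile, start re-expressing TFE3 in the knockouts. Restoring growth on albumin would rule out a clonal quirk before you invest in the mechanism.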